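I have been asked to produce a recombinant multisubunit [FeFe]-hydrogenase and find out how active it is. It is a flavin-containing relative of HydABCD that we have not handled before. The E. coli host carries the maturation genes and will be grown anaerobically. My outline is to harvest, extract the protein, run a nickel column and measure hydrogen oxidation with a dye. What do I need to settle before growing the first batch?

I would normally reach for a detergent cocktail to avoid heat and aeration, but that can give a respectable band of almost useless protein. HydABCD still purifies after B-PER lysis, yet it is over forty times more active in a dye assay when sonicated in buffer with DTT and FMN. The loss may come from the detergent, or from oxidation or cofactor loss during an hour at room temperature without those additives. I should therefore copy the entire sonication procedure, buffer included.

I cannot assume that my enzyme behaves the same way. Single-subunit HydA1 and CpI remain highly active after strictly anaerobic BugBuster lysis with dithionite. My first pellet will have to be split.

I will saturate the buffers with nitrogen and flush the pellets, suspensions and extracts with argon, treating both halves alike.

One half goes into 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, using 50 mL per 5 L of culture. After adding lysozyme and DNase I, I will sonicate at 20% amplitude, 5 seconds on and 5 seconds off, for 40 minutes, which gives 20 minutes of pulses. The other half gets my intended detergent protocol.

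I will clear both extracts and compare hydrogen-dependent benzyl viologen reduction per milligram of protein, with nitrogen-saturated buffer as the control.

Fresh dithionite deserves a test too, as HydA1 and CpI are said to fade faster without it. Once I have checked that our nickel resin tolerates it, I will try buffers with and without it.

If the detergent half holds its own, I will keep that method and confirm activity after the column. If it is clearly weaker, the main batch gets the full sonication protocol.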